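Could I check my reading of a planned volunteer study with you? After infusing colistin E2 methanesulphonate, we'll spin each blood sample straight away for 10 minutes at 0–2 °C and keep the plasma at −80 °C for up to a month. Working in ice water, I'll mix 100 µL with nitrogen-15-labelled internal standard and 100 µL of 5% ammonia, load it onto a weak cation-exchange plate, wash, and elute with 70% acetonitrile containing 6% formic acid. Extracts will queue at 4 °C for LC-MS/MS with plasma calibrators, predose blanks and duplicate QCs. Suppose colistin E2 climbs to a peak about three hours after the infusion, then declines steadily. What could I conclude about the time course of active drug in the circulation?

I'll follow a prodrug molecule out of the vein. At 37 °C it has been shedding sulphomethyl groups over hours, and my concern is that it finishes the job in the tube and gets counted as circulating colistin E2. The labelled standard wouldn't correct for that. But within minutes it is near freezing, and then it sits at −80 °C, where a month should cause little conversion. It meets ammonia briefly, on ice. On the plate, its negative charge sends it largely to waste while cationic colistin binds. Most prodrug is therefore gone before the formic acid and the autosampler wait. Some nearly unmasked intermediates could be retained and convert there, but they would have to rival free colistin in abundance to reshape the curve.

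How much conversion would matter? If prodrug were in roughly twentyfold excess, 1% conversion would inflate colistin by about 20%, so the earliest samples are vulnerable. Yet that artefact should be greatest at the end of infusion and shrink as prodrug clears. Your signal rises for three hours while prodrug should be falling, which points to formation in the body.

Next I'll follow a free colistin molecule, which might stick to plastic. Plasma proteins limit that early on, acidic acetonitrile keeps it dissolved later, and the labelled standard shares its extraction losses. I see no reason for this to create a delayed peak.

I would conclude that active colistin E2 forms gradually in vivo, peaks about three hours after infusion, when formation and removal balance, and then declines. These are total plasma concentrations, bound plus unbound, and the falling slope may reflect continuing formation as well as elimination. A prodrug-only plasma QC would put a number on any bias in the earliest points, but I expect the time course to stand.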